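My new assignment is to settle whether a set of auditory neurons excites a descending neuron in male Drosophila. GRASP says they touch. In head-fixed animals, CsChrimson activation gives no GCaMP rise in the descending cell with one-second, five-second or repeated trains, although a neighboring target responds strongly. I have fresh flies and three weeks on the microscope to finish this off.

The neighbor only proves that stimulation works. My cell could still be receiving excitation that inhibition completely conceals, so the microscope time should go to removing that inhibition. Each male gets a saline recording, 15 minutes in 150-300 µM picrotoxin with 50 µM CGP54626, and the same trains again under the blockers, with the dendritic contact zone in view. Because the blockers provoke activity by themselves, driverless males go through everything too. I'll claim a pathway only for responses that follow light onset and are missing in those controls. Silence still wouldn't disprove one.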